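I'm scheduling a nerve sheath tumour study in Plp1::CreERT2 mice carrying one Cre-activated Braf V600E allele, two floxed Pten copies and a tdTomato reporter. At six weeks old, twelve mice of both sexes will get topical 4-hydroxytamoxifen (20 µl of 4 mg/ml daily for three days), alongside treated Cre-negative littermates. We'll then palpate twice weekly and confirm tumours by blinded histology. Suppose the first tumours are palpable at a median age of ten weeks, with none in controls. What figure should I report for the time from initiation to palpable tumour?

CreERT2 is held in the cytoplasm until tamoxifen binds, but that restraint is imperfect, and Plp1 drives expression in Schwann cells well before six weeks. A little spontaneous recombination is harmless in many experiments. Here it can permanently activate Braf and delete Pten, so even a rare cell can grow into a tumour, with weeks of head start on your treatment.

Cre-negative littermates cannot reveal this because they have no recombinase to leak. Neither tdTomato nor histology separates the two origins, since both kinds of tumour would be red and look alike.

Add vehicle-treated, Cre-positive littermates of the same genotype, housed separately to avoid tamoxifen transfer, and record tumour onset and location. Check reporter labelling in nerves from untreated six-week-olds too. If the vehicle group stays tumour-free well beyond ten weeks, about four weeks is a defensible latency. If its onset is similar, treatment did not set the clock.

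As designed, report a median onset at ten weeks of age, four weeks after the first dose. The time from initiation is unknown and could be considerably longer.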